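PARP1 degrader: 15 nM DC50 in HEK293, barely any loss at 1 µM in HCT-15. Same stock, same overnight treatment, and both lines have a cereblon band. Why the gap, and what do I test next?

My best bet is drug efflux. HCT-15 expresses abundant P-glycoprotein (ABCB1), which exports many degraders and several PARP inhibitors, including olaparib.

Pretreat HCT-15 with 250 nM tariquidar or vehicle for an hour, then keep it present during an overnight degrader titration from 1 nM to 3 µM. Include tariquidar alone and HEK293 as a positive control. A large gain in potency points to efflux, which you can confirm with ABCB1 knockdown.

If that changes little, consider these in order:

- Cereblon may be limiting or inactive, since a band doesn't establish function. Try 100 nM CC-885 for four to six hours with tariquidar and blot for GSPT1. If it works only in HEK293, try expressing wild-type CRBN in HCT-15.
- You may be missing the window. The titration will expose a hook effect if 1 µM is your only dose so far, and sampling at 4, 8 and 24 hours will reveal loss followed by recovery.
- PARP1 may be less accessible on chromatin. Compare soluble and chromatin fractions, and use sonicated SDS lysates for total levels.

Probe with an antibody that also sees the 89 kDa fragment, so apoptotic cleavage doesn't pass for degradation. If efflux is responsible and you just need PARP1 depleted, keep tariquidar in every arm or switch to a low-ABCB1 line such as HCT116.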